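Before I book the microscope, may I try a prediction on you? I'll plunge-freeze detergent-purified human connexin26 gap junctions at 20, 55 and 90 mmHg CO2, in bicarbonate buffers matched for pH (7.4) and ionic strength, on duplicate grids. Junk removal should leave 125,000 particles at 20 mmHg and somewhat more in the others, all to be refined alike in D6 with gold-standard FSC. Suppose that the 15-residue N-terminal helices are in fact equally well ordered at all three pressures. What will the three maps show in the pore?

Let's follow one channel. It equilibrates in bicarbonate buffer, sits briefly on a grid, and then finds itself in a very thin film just before freezing. Unless the surrounding gas matches, dissolved CO2 escapes quickly and the pH starts to rise. That could blur a real CO2 response, so we should keep the gas matched and the handling short. But we have assumed equal order across the pressures, and drifting towards a common condition would give us no reason to expect a graded difference.

Next our channel becomes one of many noisy images. Could the smaller dataset make its helices look less ordered? With D6, 125,000 particles already supply 1.5 million subunit views. Signal relative to noise grows roughly as the square root of particle number, so even 20% more particles would buy only about 10%, typically a resolution gain of a tenth of an ångström or less. That might sharpen a side chain, but it will not make a 15-residue helix appear or vanish. We would need a severalfold imbalance, or density already on the edge of visibility, to be seriously misled.

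So we expect essentially equally well-defined N-terminal density in all three maps, with six short helices lining the funnel at each cytoplasmic mouth and no convincing trend in strength with CO2. They may be softer than the transmembrane core, but similarly so throughout. We should compare the maps at a common resolution with matched sharpening and scaling, and equal-sized particle subsets will settle any marginal difference.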